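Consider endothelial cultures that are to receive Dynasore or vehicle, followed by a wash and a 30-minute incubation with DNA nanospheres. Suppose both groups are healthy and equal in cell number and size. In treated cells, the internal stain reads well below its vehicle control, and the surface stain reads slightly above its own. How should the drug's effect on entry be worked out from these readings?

Let N be the number of cells in a field, B the average amount bound per cell, and k the entry rate per bound particle. Over a short time t, neglecting degradation and recycling, internal fluorescence is roughly

F = a × N × k × B × t,

where a is the signal per particle. Dividing by N gives the per-cell signal I. With the same dye, settings and incubation time, a and t cancel between groups:

I(drug)/I(vehicle) ≈ [k(drug)/k(vehicle)] × [B(drug)/B(vehicle)].

A low ratio on the left is ambiguous when the binding factor may also be below one. That concern arises when inhibitor pretreatment lowers surface signal, as it can with DNA nanospheres on endothelial cells.

Here the surface signal is slightly higher, on healthy cells of unchanged number and size. Lost binding therefore does not explain the low ratio, which leaves a decrease in k. Report 1 − I(drug)/I(vehicle) as the fractional reduction in uptake, apply no binding correction, and conclude that Dynasore impaired entry.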